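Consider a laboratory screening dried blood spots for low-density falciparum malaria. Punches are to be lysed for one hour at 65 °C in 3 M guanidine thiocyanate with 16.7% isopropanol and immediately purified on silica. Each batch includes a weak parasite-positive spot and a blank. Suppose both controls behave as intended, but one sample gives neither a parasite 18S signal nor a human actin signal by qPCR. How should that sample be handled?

A host control can give false reassurance after overnight lysis at 65 °C in this buffer. Under those conditions, low-density laboratory spots lose their parasite signal while actin improves. Here the lysis lasts only an hour and the weak positive is detected, so that problem does not arise. The ordinary rule applies: a negative with a failed host control is invalid.

Human blood should always yield actin. Its absence points to a fault such as a poorly filled punch, a purification error, a missed pipetting step or PCR inhibition. Any of these could also hide parasite DNA.

Mark the result as invalid and take a fresh punch from a well-filled part of the spot. Extract it by the same procedure, again with the weak positive and blank, and repeat both assays. If the controls pass and actin appears, read the parasite result normally. If both targets are absent again, request a new specimen. Keep the protocol as it is, and report the other samples in the batch as usual.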